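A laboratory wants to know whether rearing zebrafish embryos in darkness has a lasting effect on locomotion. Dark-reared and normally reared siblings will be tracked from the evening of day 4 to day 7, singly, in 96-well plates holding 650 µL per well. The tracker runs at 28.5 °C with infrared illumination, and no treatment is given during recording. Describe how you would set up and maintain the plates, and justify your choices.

Model answer: The design requires less than a milliliter of warm solution to stay the same for days. Any such volume, if exposed, loses water and keeps its solutes. Replacing the water periodically limits the drift but turns it into a repeated rise and fall. Losing a fraction f multiplies concentration by 1/(1 − f), so a 20% loss means a 25% rise.

Here the solutes are the salts of the embryo medium, and each refill would also disturb the animals. Larvae in refilled plates reportedly show weaker, shorter-lived behavior than sealed ones. Unstable salinity is a likely but untested explanation. If activity faded in both groups, a persistent difference could look like one that wears off.

Since nothing has to be added, I would seal the plates. Oxygen might seem to forbid this, but larvae of this age in wells of this size tolerate it without evident harm. I would put both groups on each plate, fill to the rim, dry the rims, and apply optical qPCR film from one edge to the other, pressing around every well. Movement thresholds would be checked through the film in light and darkness, with no feeding or refilling afterward. Because trapped bubbles can interfere with tracking, I would estimate their frequency on a pilot plate, load that many extra larvae, and exclude wells with bubbles or leaks before comparing the groups.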